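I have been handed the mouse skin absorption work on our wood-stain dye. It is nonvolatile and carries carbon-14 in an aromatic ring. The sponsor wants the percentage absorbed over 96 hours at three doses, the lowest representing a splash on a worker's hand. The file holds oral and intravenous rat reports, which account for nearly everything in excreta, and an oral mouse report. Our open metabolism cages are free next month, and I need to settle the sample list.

Most people would copy the rat protocol and add up excreta and body counts. But any label metabolized to CO₂ was absorbed, and open cages lose it. Low volatility, a ring label and negligible exhalation in rats do not exclude this in mice. Oral mouse data set no ceiling either. At a low dermal dose, something like a quarter of the absorbed label can leave in breath. The evidence for that size is thin and the cause unknown, so I have to measure it for our dye.

1. Above all, I will collect expired air, including at the lowest dose. I can drop this only if a full 96-hour pilot under matching conditions shows negligible exhalation.
2. Each mouse goes alone into a sealed, flow-through glass chamber that separates urine from feces, with its dose site guarded against grooming.
3. Outgoing air passes through two isopropanol traps for volatile organics, then two 1 N sodium hydroxide traps for CO₂, all on ice.
4. I will change traps at 4, 8, 12 and 24 hours, then daily, and count each separately. Breakthrough into the second of a pair means changing them more often.
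5. Absorbed dose equals urine + cage rinse + feces + gut contents + tissues + remaining carcass + CO₂ + exhaled volatiles. Washed dose-site skin gets its own line as potentially absorbable.
6. I want 90–110% total recovery, but I will also compare what is missing with what was absorbed. Dye left on the surface could make the total look good while hiding a serious loss.
7. I will run a dosed chamber without a mouse to detect evaporation, confirm CO₂ by precipitating barium carbonate, and compare the trapped percentage with the radiochemical impurity level.

My first job is to book the glass chambers.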